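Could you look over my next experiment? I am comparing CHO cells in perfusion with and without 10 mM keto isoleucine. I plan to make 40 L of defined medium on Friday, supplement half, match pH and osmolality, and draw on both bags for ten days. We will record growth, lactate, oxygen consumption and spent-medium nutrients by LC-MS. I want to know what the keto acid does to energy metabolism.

Measure riboflavin in both finished bags before you inoculate. At your dose, keto isoleucine may remove over half of it, so a shared batch does not guarantee equal nutrition. Riboflavin supplies respiratory cofactors, and a shortage could pass for the effect you are seeking. Thiamine is less worrying, because its level holds despite adduct formation.

Use a labeled internal standard so that ion suppression cannot imitate depletion. The size of the loss is only roughly known, and its speed and biological consequences are unsettled. You should therefore also sample cell-free medium through ten days of your actual handling, including time at culture temperature, and set bag lifetimes accordingly.

If the bags agree throughout, carry on. If the gap exceeds assay variability, try adding the keto acid just before use and excluding light, or top up riboflavin. These fixes are unproven, so assay again afterward.

For steady-state uptake, multiply each reactor's own inlet-minus-outlet difference by perfusion rate, subtract the in-vessel chemical loss rate, and divide by viable cell density. Finally, see whether any metabolic shift survives restoring riboflavin before calling it a direct effect.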